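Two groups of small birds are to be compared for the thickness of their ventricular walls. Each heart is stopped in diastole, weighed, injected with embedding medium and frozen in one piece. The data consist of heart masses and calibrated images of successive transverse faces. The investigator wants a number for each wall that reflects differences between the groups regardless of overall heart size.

Each image records a wall that was first stretched by injection, then frozen around its contents, and finally cut. Injection sets a minimum volume, since the cavity must be open enough to trace. Freezing sets a maximum, probably because watery medium expands inside muscle that is becoming rigid.

Living volumes take no account of that maximum. Predicted stroke volume is S = 0.175 × M^1.05 mL for a heart of M grams, and S alone can rupture an apparently sound right wall as it freezes. An end-diastolic fill, near 1.5S, goes further still. We therefore choose S/2 per ventricle, which gives 0.13 mL for a 1.5 g heart.

The argument does not fix the factor at one half, and support for that value is limited. Verify it by sectioning frozen spares, lowering it for tears and investigating leaks if cavities close. Because filling stretches the wall, both groups must share one factor.

Cutting adds the remaining requirements. Oblique planes inflate thickness, so intact hearts are measured square to the long axis at matching levels. Dividing by 2 × √(A/π), for total section area A, yields a dimensionless comparative measure.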